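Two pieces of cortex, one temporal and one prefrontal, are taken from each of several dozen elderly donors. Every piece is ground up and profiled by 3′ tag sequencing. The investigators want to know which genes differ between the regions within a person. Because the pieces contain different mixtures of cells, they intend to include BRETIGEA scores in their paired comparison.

Write a marker's standardized expression as x = az + e, where z is its cell type's standardized abundance and e is independent, gene-specific variation. Two equally good markers then correlate at r = a². Pairwise correlation therefore measures shared signal, whatever the library method or pairing.

Averages of two separate sets of k markers correlate at kr/[1 + (k − 1)r]. When r is small, the score depends more on the genes chosen, yet it can always be computed. Accepting every available score overlooks this. Adding markers is no sure cure, because a faint shared signal might just be RNA quality.

Two checks follow. Estimate r as the median pairwise Pearson correlation among each type's top 100 markers. Then measure stability by correlating scores from 100 random draws of 50 of the top 500 markers, or 25 of 250 for oligodendrocyte progenitors (OPCs). Reject types that do badly on both, remembering that no cutoff is established.

For aged cortex, r is roughly 0.1 for BRETIGEA's OPCs and 0.4 to 0.8 otherwise. Unless your checks disagree, fit:

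`~ donor + region + RIN + neuron + astrocyte + microglia + oligodendrocyte + endothelial`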